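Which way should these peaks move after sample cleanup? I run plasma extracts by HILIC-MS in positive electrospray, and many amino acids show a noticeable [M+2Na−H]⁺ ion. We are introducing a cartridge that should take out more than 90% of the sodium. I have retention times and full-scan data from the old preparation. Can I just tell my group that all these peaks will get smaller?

No, because some may well grow. Think of each area as recovery × ionization efficiency × adduct fraction. Plasma sodium can nearly shut down ionization at the top of its broad peak. Take most of it away and the spray works much better, while the remainder still makes adducts. A smaller share of a much larger signal can be a larger peak.

Extract m/z 226.95, the sodium formate cluster, from your old files and lay your retention times over it. Tell your group to anticipate increases for polar amino acids that come out after sodium. Reserve decreases for the least polar ones at the front, typically phenylalanine, leucine and tryptophan, and allow for no change in between.

Treat this as a lightly tested expectation with a probable cause. Verify it using absolute areas from matched preparations, since adduct-to-protonated ratios can hide an increase. To see suppression directly, infuse labelled standards post-column and calculate 100 × (signal during extract / signal during solvent blank) − 100. Compare the two preparations wherever your analytes elute.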